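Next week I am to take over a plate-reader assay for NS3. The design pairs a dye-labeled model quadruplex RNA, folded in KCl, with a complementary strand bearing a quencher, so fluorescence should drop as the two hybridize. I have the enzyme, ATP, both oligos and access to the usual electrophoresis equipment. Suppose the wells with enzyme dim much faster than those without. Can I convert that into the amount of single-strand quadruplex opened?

Dimming tells me that RNA has paired with the quencher strand, but I can't tell what structure it left. On gels, a short-loop model RNA in potassium shows both one-strand and several-strand quadruplexes. NS3 depletes the several-strand band and makes ample duplex without measurably reducing the one-strand band. In a well, that duplex would look like success, even after I subtracted the no-enzyme signal.

I don't yet know how much several-strand material our construct forms, so I need a separation. I'll run the same reactions on a native gel, using trap without quencher so that the duplex stays visible. Folded RNA alone and preformed duplex will be my references. From time zero to the endpoint, with and without NS3, I'll calculate each band's portion of the total lane signal, including anything slow. The enzyme's net effect on the one-strand fold is that band's loss beyond its loss with trap alone.

If the several-strand form is negligible all the way through, I'll use the plate signal to measure unfolding. If it isn't, my number will come from the one-strand band on the gel.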